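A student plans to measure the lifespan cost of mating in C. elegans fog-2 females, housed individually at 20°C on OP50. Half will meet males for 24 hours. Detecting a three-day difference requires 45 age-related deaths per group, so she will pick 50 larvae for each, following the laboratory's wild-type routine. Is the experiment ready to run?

Her five spare animals express an expectation formed on one population and applied to another. Routines preserve the traits of whatever they were developed on, even when those traits no longer apply. The standard method for floating plant vacuole membranes on light sucrose, for example, would miss most of them in the succulent Salicornia bigelovii, where they are denser.

This routine preserves the low losses of self-fertile worms. With spermless females, she could finish with only 20 or so usable deaths per group and overlook a real cost of mating.

Virgins seldom die on the plate wall, but over half can be lost when the intestine extrudes through the vulva, for reasons not established. Brief mating largely prevents this, yet progeny can hatch inside about half the mothers. The plan is therefore not ready. She should divide 45 by a retention of 0.40–0.45 and pick 100–115 per group, or 135 for caution. Because not every laboratory sees such losses, she should first check them in a lifelong pilot, as a short one could miss late ruptures.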